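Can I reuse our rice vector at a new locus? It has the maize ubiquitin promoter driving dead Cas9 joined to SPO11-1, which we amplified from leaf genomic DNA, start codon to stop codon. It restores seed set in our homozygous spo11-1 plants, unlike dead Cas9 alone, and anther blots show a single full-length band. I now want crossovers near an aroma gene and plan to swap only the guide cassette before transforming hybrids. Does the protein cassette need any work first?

No, go ahead with the guide swap. Rebuilding is warranted when a rice fusion uses SPO11-1 cDNA, because that version can lack function despite a correct reading frame. You amplified the gene from genomic DNA, so its introns are already there. Your rescue and blot also supply the functional evidence you need, and changing guides leaves that protein unchanged.

Clone the new cassette, verify the plasmid and transform your hybrid as usual. Make many events, then select for full-length protein, accumulation of each guide and binding at the new target by ChIP-qPCR.

If you later measure crossovers in pollen, process the transformant, a wild-type hybrid and mixed parental pollen together. Subtract the mixture's false recombinant rate from both hybrid rates before taking their ratio.

An active protein does not guarantee more crossovers near your aroma gene. The evidence is limited and labs have had mixed outcomes, so confirm any increase in progeny heterozygous for the region, with guide-free siblings carrying the fusion as controls.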